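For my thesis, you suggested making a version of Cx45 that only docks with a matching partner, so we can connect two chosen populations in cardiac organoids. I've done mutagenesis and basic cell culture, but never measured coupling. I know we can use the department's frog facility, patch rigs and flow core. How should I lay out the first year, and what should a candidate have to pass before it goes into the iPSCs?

I'd screen in mammalian cells by flow, confirm electrically, and aim to have one validated pair by month twelve. Plan on engineering both partners, since each must ignore the native cardiac connexins.

1. In months 1 to 3, learn the assays with wild-type Cx45. Paired oocytes are the easiest introduction: inject a few nanograms of cRNA with antisense against endogenous Cx38, pair overnight, and record by dual voltage clamp. Start patch training now too.
2. In months 3 to 6, make 20 to 40 variants, concentrating on second extracellular loop residues that align with Cx26 docking contacts. Try complementary charge changes, and mark expression with separate fluorescent reporters.
3. In months 5 to 9, screen in connexin-knockout HEK cells, since ordinary HEKs couple natively. Calcein transfer is convenient, but Cx45 passes it poorly. If wild type gives little signal, co-plate cells expressing green or far-red connexin fusions and count dual-labelled single cells, which arise when docked junctions are internalized.
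4. In months 9 to 12, test the best two or three pairs by dual patch clamp in N2A or knockout HEK cells.

Before moving to iPSCs, I'd require the following in mammalian cells, treating the numbers as working targets:

1. Partners couple reproducibly at several nanosiemens or more, across three transfections and about 15 cell pairs.
2. Each variant's self-coupling is near background and below 5% of partner coupling, with expression confirmed. Self-coupling in oocytes doesn't always carry over, so patch a promising variant in mammalian cells before dropping it.
3. Neither couples to wild-type Cx43, Cx40 or Cx45.
4. Neither suppresses those connexins or loses selectivity when coexpressed with them, since subunits can mix within a hemichannel.
5. Both reach cell contacts without causing leak or death, and the junction conducts in both directions during action potential waveforms.

If nothing is selective by month nine, try the Cx34.7/Cx35 LinCx pair, checking it against cardiac connexins. Also test early whether your two populations already couple through Cx43. If so, you will probably need knockout lines, which are best started alongside the screen.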